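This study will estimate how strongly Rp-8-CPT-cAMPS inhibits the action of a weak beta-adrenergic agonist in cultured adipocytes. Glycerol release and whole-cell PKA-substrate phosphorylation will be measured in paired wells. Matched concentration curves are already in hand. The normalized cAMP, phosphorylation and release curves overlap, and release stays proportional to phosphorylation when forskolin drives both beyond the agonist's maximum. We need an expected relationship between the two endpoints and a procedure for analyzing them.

We expect the antagonist to reduce both endpoints by similar fractions. That expectation would be unsafe if release reached its ceiling while phosphorylation was still rising. A small, saturated pool of protein kinase A could then maintain release despite a fading blot. Here the curves overlap, and release continues to follow phosphorylation above the working range. Release has no apparent extra reserve, so we will use an ordinary paired analysis.

Each independent culture will supply basal, antagonist-only, agonist-only and combined-treatment wells. We will use one agonist concentration that gives a clear signal in both assays. Blots will be imaged within their linear range and normalized to total protein, and glycerol will be expressed per unit of cell protein.

For each endpoint, fractional inhibition will equal 1 − (rise above basal with antagonist)/(rise above basal without antagonist). We will report both means and their paired difference with confidence intervals, treating the culture as the replicate. Concordant decreases will be read as inhibition of cAMP-dependent lipolysis.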